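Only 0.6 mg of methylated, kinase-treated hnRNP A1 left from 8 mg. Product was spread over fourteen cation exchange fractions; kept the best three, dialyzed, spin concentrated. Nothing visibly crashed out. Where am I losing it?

Probably most of it is in the eleven fractions you left out. Three of fourteen might hold only 2 to 3 mg even with perfect recovery, so handling losses could explain the rest.

1. Mixed phosphorylation states and self-association both broaden the peak. Check side fractions by intact mass and pool those that qualify. Next time, push the kinase reaction further, and use a steeper gradient once the product is uniform. If mixed phosphorylation is acceptable, try running the column after methylation and phosphorylating last, then remove the kinase by its tag or size and keep all the product. Check on a small sample that the peak is sharper before phosphorylation.
2. hnRNP A1 phase separates at low salt and high concentration, especially when cold, and droplets can coat surfaces without obvious precipitate. Keep 300 to 500 mM NaCl after the column, and dilute the load only just before applying it.
3. Dilute protein sticks to dialysis and concentrator membranes. Replace dialysis with a desalting column, and use one small regenerated cellulose concentrator with a 10 kDa cutoff, mixing between short spins.

To locate the loss, run one gel with known proportions of whatever you still have: load, flow-through, all fractions, dialyzed pool, filtrate and product. Include a 6 M urea rinse of the reaction tube and membranes. Protein in the flow-through means phosphorylation has weakened binding, so lower the loading pH slightly.

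If concentrating still costs too much, rebind the pool to a 1 mL cation column and step elute with high salt.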